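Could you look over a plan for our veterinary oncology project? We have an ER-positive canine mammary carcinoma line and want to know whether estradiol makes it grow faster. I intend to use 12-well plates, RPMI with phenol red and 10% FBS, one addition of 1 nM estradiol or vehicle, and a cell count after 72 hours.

Human T47D and MCF-7 cells release something into unchanged medium that blunts their estradiol response, and complete daily replacement increases that response. Treat this as possible, though not established, in your canine line. Count vehicle and estradiol wells after three days in unchanged medium and with medium and treatment fully replaced daily, comparing within each schedule. Include phenol red-free medium with stripped serum as a positive control. If all three are flat, check ER and your stock; if only stripped serum works, use it. If replacement enlarges the response, as it does in those human lines, make it your routine.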